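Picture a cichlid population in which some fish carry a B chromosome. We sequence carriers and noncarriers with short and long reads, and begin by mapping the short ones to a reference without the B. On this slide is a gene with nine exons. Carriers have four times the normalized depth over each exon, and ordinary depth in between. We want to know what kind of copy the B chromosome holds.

You may want to say a retrocopy. But coverage counts only reads that align. If a complete copy's introns have diverged enough, their short reads drop out, and you get this same slide.

What the ratio does give us is a count. For a single-copy diploid gene, twice the exon ratio minus two means about six extra copies.

For structure, put the long reads through a genomic aligner and compare the two groups. Does the carrier excess now cover the introns too, with far more variants there than in the exons? Then you have complete duplicates.

Suppose you see no excess at all. Standard alignment can miss retrocopies, so take the candidate reads, clipped and unmapped ones included, and run them separately through a splice-aware aligner such as GMAP. Direct joins between exons support a retrocopy.

Whichever answer you reach must fit every alignment and hold in other carriers. We have only a few fish examples of these errors, and no error rate. Until reads show the structure, say only that the exons are amplified.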